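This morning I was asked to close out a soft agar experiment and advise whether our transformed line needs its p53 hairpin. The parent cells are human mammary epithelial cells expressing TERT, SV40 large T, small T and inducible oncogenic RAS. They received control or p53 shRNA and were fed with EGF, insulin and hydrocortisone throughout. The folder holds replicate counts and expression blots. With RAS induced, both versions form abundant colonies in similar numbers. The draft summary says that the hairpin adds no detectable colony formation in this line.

Before signing off, I should ask whether the control colonies could be concealing anything. That happens in mammary cells with TERT, small T and RAS whose p53 still works. Steady EGF, insulin and hydrocortisone can let such cells grow in agar, and holding those supplements back for the opening three days brings out the restraint imposed by p53.

Our parent line also expresses large T, which binds and inactivates p53. The controls therefore already lack the response that withdrawal is meant to engage. Similar counts are what I would expect from knocking down a protein that is already disabled, and changing the feeding schedule is unlikely to separate the lines.

I will finish the ordinary analysis with the plates we have. That means confirming a common colony size cutoff, averaging wells within each biological replicate, and reporting the difference with its confidence interval. The summary can stand, with the large T background stated so that nobody takes it as a general claim about p53. My advice is that this line does not need the hairpin to form colonies.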